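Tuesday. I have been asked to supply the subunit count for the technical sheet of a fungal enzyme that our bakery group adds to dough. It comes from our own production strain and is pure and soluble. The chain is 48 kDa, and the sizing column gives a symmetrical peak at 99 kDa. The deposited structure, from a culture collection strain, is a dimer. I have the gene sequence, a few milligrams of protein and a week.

It is tempting to write "dimer", but what have I measured? The column reports hydrodynamic size in a sample it has diluted. An elongated monomer could read high, a larger assembly coming apart could read low, and rapidly exchanging species could share that tidy peak. The structure cannot settle this, because it may describe a different sequence.

So I will first align our sequence with the deposited one, looking especially for cysteines. One difference can change the dominant assembly. That may be uncommon, but it costs little to check. Then I will run SDS-PAGE with and without reductant. If disulfide-linked dimers appear, they could be pieces of something bigger, so I will compare native masses with and without DTT.

Most of the week should go on masses that do not depend on shape. Our monomer clears the 30–40 kDa floor of mass photometry, which I can run near 100 nM in our usual buffer. Native mass spectrometry will cover roughly 0.2–40 µM in volatile buffer, though its abundances are only relative. Multi-angle light scattering is my fallback, bearing in mind that it averages unresolved species.

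I need several concentrations, each read soon after dilution and again later. Moving proportions mean equilibrium, and for a monomer and dimer I would fit Kd = [monomer]²/[dimer]. A mixture that never moves suggests covalent or kinetic trapping.

If we get X-ray scattering time, I will fit the whole curve as a mixture, including assemblies absent from the crystal, because forward scattering gives only an average. AlphaFold Multimer can propose candidates at several copy numbers. I would inspect models with ipTM above 0.85 for clashes and incomplete symmetry, and treat none as proof.

Once the methods agree at comparable concentrations, the sheet will list each species with concentration, buffer, redox state and variant. Until then it says "apparent mass 99 kDa, stoichiometry provisional".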